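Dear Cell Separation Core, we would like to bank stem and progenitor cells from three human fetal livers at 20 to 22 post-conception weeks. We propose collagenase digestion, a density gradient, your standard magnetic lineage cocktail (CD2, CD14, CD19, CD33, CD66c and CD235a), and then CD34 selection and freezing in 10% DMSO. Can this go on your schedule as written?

Dear colleagues,

One step removes cells irreversibly on the strength of antibodies chosen for a different tissue. Specificity seen under one set of conditions often fails under another, because unrelated cells share markers. In embryonic mouse skin, the "upper-layer" fibroblast label Lrig1-CreER also reaches deeper cells when efficiently induced, possibly because weak expression then suffices.

Our magnet would be equally indiscriminate, taking any primitive cell that binds enough myeloid antibody. Your bank could end up small and unrepresentative despite excellent CD34 purity.

Both CD66c and CD33 cover a large part of the CD34+ population in second-trimester liver. Whether the CD66c-positive cells engraft is unsettled, but they cannot be presumed expendable. We suggest omitting both antibodies for now. Please send an undepleted aliquot from each donor, which we will stain for the cocktail's markers individually, alongside CD34, CD38, CD45RA, CD90 and CD49f. Using fetal fluorescence-minus-one controls, we will work out the proportion of phenotypic stem cells that each antibody would cost you. We would restore those two only if that loss proved negligible.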